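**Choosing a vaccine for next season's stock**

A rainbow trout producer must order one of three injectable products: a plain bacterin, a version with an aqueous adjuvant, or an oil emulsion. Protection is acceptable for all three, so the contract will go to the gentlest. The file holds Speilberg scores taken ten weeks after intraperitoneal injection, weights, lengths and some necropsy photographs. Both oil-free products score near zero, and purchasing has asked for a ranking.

Speilberg scores mainly measure adhesions. Pigment counts only at grades 5–6, although trout develop it without adhesions, including after plain bacterin. Fluid and microscopic lesions go unrecorded. The file therefore shows minimal adhesions at week ten for two products, but cannot rank overall tolerability.

Tell purchasing what was not assessed, and review the photographs and any stored tissue. Then obtain the missing comparison:

1. Run all three products beside uninjected and buffer-injected fish, because injection itself can leave pigment.
2. Sample at about three and ten weeks at 15 °C. Reactions to aqueous products may fade while pigment from oil builds, so the date can change the ranking.
3. Note distension, then open the belly clear of the injection site. Enter fluid and vaccine residue separately.
4. Keep the Speilberg score, but add independent pigmentation and adhesion grades of 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Look especially at the fat under the injection site.
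5. Preserve that site with its fat, plus anterior kidney, spleen, liver and heart, even when they appear healthy. Stain with hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin. Red fibrin within vessels suggests thrombosis. Controls can also show fibrin, so compare its location and frequency on each date.
6. Calculate K = 100 × weight (g) / fork length (cm)³, and exclude fluid before crediting any product with better condition.
7. Compare each score across groups within each date using Kruskal–Wallis and Dunn's tests, and list affected/examined counts for every finding.

Present the ranking by type of side effect and date. The supporting evidence is limited: time trends are rough, vaccine-induced thrombosis is unproven, and the welfare cost of small spots is unknown. Let your own two samplings show which effects persist.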